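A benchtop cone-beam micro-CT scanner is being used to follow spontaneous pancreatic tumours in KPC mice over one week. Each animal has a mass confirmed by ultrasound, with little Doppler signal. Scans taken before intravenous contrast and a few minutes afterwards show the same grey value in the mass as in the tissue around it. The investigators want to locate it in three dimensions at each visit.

Those scans sampled only the first minutes. Added brightness follows iodine concentration, and while washout is small, accumulated iodine ≈ uptake rate × mean blood concentration × time. Slow delivery therefore gives little signal early but permits plenty later.

Fenestra LC, although liver-targeted, does accumulate in KPC tumours. Inject the supplier's dose intravenously, wait 24 hours, and outline the entire patchy mass, whose brightest parts approach liver. It can still be visible on day six. The retention mechanism is unknown and the evidence slight, so confirm by scanning excised tumour beside liver and kidney.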